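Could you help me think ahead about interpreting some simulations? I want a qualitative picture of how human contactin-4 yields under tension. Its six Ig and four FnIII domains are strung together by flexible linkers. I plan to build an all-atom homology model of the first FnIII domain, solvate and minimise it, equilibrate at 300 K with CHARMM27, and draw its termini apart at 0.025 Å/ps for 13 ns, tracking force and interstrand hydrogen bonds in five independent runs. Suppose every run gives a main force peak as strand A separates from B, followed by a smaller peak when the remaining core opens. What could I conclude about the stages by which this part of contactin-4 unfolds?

Your pull covers 325 Å, roughly enough to straighten a domain of about 100 residues, so it should capture the whole unfolding sequence. Two peaks suggest two barriers with a partly folded state between them. That reading is strongest if the A–B hydrogen bonds break as the first peak falls, while the core bonds persist until the second.

Could the missing neighbours change that order? They would need to pack against the domain firmly enough to brace its terminal strands or redirect the load. With flexible linkers, each domain can swivel into line and receives tension through its own termini, just as in your simulation. Neighbours would add compliance and might unfold earlier, shifting when this domain yields, but they are unlikely to change how it comes apart. The isolated domain is a suitable model for your question.

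Agreement across five runs would make this a reproducible pathway for your homology model. At 2.5 m/s, the forces will far exceed physiological ones, so the qualitative picture you want is the right level of interpretation.

You could conclude that the simulations predict two-stage unfolding of contactin-4's first FnIII domain. The A–B contacts provide the main mechanical resistance and break first, leaving a weaker intermediate whose core then opens at lower force.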